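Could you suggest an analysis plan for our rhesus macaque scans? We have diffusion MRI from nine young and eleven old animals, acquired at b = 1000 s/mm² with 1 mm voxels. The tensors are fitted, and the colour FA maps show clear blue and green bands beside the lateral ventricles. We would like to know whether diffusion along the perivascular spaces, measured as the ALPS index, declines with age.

Each voxel's signal pools every fibre within it, while its colour shows only the dominant direction. A left–right minority can therefore raise Dxx, inflating ALPS, despite pure colour and normal FA.

Divide the middle tensor eigenvalue by the smallest, and black out the colour map wherever this λ2/λ3 ratio exceeds about 1.8. Blinded to age, place regions entirely within surviving blue and green voxels.

That cutoff is empirical and comes from humans, so first confirm that it darkens known macaque crossings while sparing coherent tracts. Report ordinary placement too, because masking may remove real perivascular signal.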